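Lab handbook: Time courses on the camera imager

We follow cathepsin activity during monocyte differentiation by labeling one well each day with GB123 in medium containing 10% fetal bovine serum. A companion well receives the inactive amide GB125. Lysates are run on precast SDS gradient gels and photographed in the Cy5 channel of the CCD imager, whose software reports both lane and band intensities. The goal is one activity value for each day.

Non-quenched Cy5 probes can label serum albumin without a warhead, and that fluorescence withstands SDS-PAGE, whichever imager records it.

1. Expect a strong 66 kDa band in both wells' lanes, because the amide also labels albumin. Quenched GB119 would show it only faintly.
2. Add a JPM-OEt-pretreated well, because real activity must respond to inhibition.
3. Report only inhibitor-sensitive bands missing from the amide lane, because lane totals include albumin.
4. Inspect each day's amide lane, because carryover can vary and no standard intensity ratio is established.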